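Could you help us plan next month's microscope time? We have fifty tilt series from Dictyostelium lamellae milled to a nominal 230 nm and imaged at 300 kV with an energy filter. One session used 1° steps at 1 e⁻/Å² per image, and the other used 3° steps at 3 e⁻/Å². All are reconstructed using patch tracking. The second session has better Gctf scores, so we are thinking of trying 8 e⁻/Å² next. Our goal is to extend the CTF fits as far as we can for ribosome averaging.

I would put the effort into thinner lamellae. Your better scores are what extra dose normally produces, but the score and the maximum fitted resolution are different measures. At 8 e⁻/Å², I would expect another rise in score and roughly the same resolution on untilted images. That resolution is tied to local thickness, perhaps because signals from different depths have different defocus and cancel in the outer rings.

Here is the plan.

1. Select one image from each of the fifty series, the one in which the lamella lies flat to the beam. Export both Gctf measures.
2. Measure the real thickness in each tomogram. Individual positions can be far from your nominal 230 nm.
3. Draw fitted resolution against thickness, colouring the points by session. Compare the sessions only where their thicknesses overlap. They should show similar resolution there, despite their different scores.
4. Use the trend to set a milling target for the resolution you want, and give the thinnest usable areas priority during collection. I suggest an initial maximum of about 180 nm, though nothing special is known to happen to the CTF at that value.
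5. Reconstruct the first few new series promptly. Count the change as successful only if the specimens measure thinner and the fitted rings extend further.
6. Collect at 3° across ±60°. That makes 120/3 + 1 = 41 images, totalling 123 e⁻/Å² at 3 e⁻/Å² each. Spending the same budget at 8 e⁻/Å² would force steps of 8–9°, to the detriment of alignment, picking and the final average. Your 1° scheme should track well but leaves less signal per image for per-particle refinement.

Support for the thickness relationship is correlational and comes from a narrow range of conditions, so take the likely improvement from step 3. Whether dose extends the fits at high tilt remains an open question.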